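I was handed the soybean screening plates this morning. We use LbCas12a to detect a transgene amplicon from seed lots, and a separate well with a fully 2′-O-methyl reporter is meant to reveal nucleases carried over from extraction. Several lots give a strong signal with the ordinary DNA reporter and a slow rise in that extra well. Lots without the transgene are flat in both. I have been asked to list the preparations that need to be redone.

A quick list would condemn the positive lots as contaminated, when Cas12a alone could explain the rise. Once activated, it cuts reporters made entirely of 2′-O-methyl nucleotides, though less readily than DNA. Seeing the drift only in positive lots fits that explanation.

What I need is a strand that Cas12a leaves alone. Phosphorothioate throughout would also be cut and light up. Of these options, only locked nucleic acid (LNA) at every position offers complete protection. I could save money with a few LNAs, but that would merely delay cleavage or move it to favored sites. A poor placement could lose about half the reporter in a couple of hours.

I should prove the new reporter here, since the evidence is narrow and other labs' findings are mixed. I will start with clean components: 50 nM LbCas12a, 50 nM guide and 20 nM synthetic target at 37 °C. The LNA, 2′-O-methyl and plain DNA reporters will each get their own wells at 200 nM, with and without target, and I will read them beyond our usual endpoint.

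For each, I will calculate (F − F0)/(Fmax − F0), taking F with target, F0 from that reporter without target, and Fmax from an equal concentration of fully digested DNA reporter bearing the same labels. I want LNA within noise of zero while DNA climbs steeply. The 2′-O-methyl value will tell me how much our old control leaks with no seed extract present.

Then I will incubate 500 nM reporter, stop timed aliquots at 65 °C for 10 minutes, and run a 20 percent polyacrylamide, 8 M urea gel. The full-length band must persist with nothing shorter appearing.

Finally, I will retest in seed extract. LNA may resist stray nucleases too, so I will look for those using plain DNA reporter and extract without Cas12a. The list can wait until then.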